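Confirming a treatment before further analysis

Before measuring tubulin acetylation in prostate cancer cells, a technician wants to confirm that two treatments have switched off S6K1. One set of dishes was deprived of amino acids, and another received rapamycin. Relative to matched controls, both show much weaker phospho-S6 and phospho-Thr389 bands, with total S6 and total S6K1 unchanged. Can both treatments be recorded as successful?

Yes. Thr389 becomes a misleading guide with PF-4708671, which blocks S6K1 directly while increasing phosphorylation at that site, leaving a state unlike starvation. These dishes received rapamycin, which acts upstream on mTORC1, and the blot confirms that Thr389 phosphorylation fell. The ordinary reading therefore holds. Divide each phosphoprotein signal by its total protein signal, express the result relative to the matched control, and record S6K1 as suppressed in both conditions. Then measure acetylated tubulin against total α-tubulin as planned to learn what each treatment does to it.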